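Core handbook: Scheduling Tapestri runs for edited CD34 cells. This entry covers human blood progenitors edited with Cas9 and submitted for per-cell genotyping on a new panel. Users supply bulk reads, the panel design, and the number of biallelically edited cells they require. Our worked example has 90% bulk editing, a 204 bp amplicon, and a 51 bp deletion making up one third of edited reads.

Most people would confirm that the primers flank the edits and schedule for 90%. That can leave the run undersized, because short single-cell amplicons can lose deletions above approximately 40 bp despite undamaged primer sites.

1. Obtain bulk editing, E, and the long-deletion share of edits, L, to establish how much signal is at risk.
2. Calculate the shortened product, here 153 bp. Lengths under about 170 bp may give insufficient reads per cell.
3. Base the schedule on E × (1 − L), here 60%. This is the decisive step, because only the small indels can be relied upon before validation.
4. Sequence a pilot aliquot both ways and overlay the indel-length histograms. The rule has little evidence behind it, and good performance on other edits says little about yours. If only long deletions are scarce, examine junction reads and uncalled cells to locate the loss.
5. Divide the requested cell count by the pilot's biallelic fraction and genotyping rate. Label zygosity provisional, since a missed allele changes the call.

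Waive step 3 if long deletions are uncommon or recovered normally.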